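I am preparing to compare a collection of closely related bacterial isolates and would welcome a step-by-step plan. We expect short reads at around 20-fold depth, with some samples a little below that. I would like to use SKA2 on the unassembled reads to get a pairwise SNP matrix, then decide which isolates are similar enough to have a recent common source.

The setting that matters most is `--min-count`. Its default of 5 is meant to exclude sequencing errors, but at your depth it also excludes real split k-mers. Distances shrink, and separate isolates can seem to share a source. With 150 bp reads and k = 31, expect to miss around two thirds of true SNPs at 5, against about a tenth at 3, where false SNPs are still rare. The amounts aren't established for real reads or other lengths, so plan on 3 and let your data set the final number.

First, choose k and calculate depth × (L−k+1)/L, with L as your read length. This is the most your average k-mer coverage can be, and quality filtering will leave you with less.

Second, run `ska cov` on the read pairs from your least-covered isolates, using that same k. Look for an error peak at very low counts and a broader peak from the genome. Finding the second above 5 doesn't show that the default is safe, because its lower tail can still be cut away.

Third, select a lower threshold. The fitted cutoff is one starting point, and the valley between the peaks may retain more true variants.

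Fourth, make two small builds from the same few isolates, one at 5 and one at your choice. For each, record distances, missing sites and the split k-mer totals given by `ska nk`.

Fifth, set those totals against your species' genome size. An excess points to errors or contamination. A lasting shortfall means you need deeper sequencing or a mapping cross-check. Accept the lower threshold when totals move close to genome size and fewer sites are missing.

Finally, pass the accepted value to `ska build --min-count` for the entire collection, and judge common sources from the matrix that `ska distance` produces from that build.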